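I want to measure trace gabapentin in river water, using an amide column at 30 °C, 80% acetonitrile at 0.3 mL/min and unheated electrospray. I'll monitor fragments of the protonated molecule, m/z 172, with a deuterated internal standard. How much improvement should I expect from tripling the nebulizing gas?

You're counting on a reactive step to yield a single product. Other substances present can join in, making relatives at that product's expense. Hydrochloric acid used to unmask a phenol, for instance, can also swap an electron-rich ring's bromine for chlorine.

Here the extra participant would be acetonitrile, and your peak might shrink. For tranexamic acid in an unheated source, more nebulizing gas raises total signal while the protonated ion disappears in favour of an acetonitrile adduct. Faster LC flow also favours it, probably through poorer desolvation.

Gabapentin needs checking, so scan on-column, following 172 and 213 across gas and flow settings. If strong drying leaves 213 dominant, quantify a skeletal fragment of it against your standard's adduct. Tranexamic acid gains about sixfold in quantification limit; measure yours in spiked river water.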